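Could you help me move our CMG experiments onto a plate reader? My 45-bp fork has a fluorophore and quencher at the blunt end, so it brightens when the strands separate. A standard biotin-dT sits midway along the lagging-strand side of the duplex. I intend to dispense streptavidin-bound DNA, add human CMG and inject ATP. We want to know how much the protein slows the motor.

Dispense bare DNA and let CMG load with ATPγS before the blocking protein goes in. Then add traptavidin, and inject ATP with excess biotin. Blocking first may halve your amplitude, probably through poorer loading, which fluorescence cannot distinguish from arrest. Check this for human CMG by giving both orders and unblocked DNA their own wells.

Traptavidin matters because streptavidin escapes from duplex biotin-dT, invisibly to your reader. Verify retention by gel shift after a helicase-free biotin challenge matching the run's length and temperature. Use annealed fork, since single strands conceal the loss.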